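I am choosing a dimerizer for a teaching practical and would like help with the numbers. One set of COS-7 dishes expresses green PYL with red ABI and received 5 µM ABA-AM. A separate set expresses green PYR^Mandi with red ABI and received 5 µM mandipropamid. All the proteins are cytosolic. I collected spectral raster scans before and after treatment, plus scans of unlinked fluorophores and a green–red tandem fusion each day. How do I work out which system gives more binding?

You can compare the two directly with a standard cross-correlation analysis. Dose selectivity becomes a concern when PYL and PYR^Mandi share a cell, because micromolar ABA-AM weakly activates the engineered receptor as well as PYL. One would then reduce ABA-AM toward 200 nM and check both pairs. Your ABA-AM dishes contain no PYR^Mandi, so that unwanted complex cannot form, and your 5 µM recordings are suitable as they are.

1. Separate the spectral signals into green and red channels. Select an even region of cytosol, and remove slow drift and immobile features.
2. Keep cells whose channel intensities are within threefold of each other, applying the same rule to both systems.
3. Calculate the two spatial autocorrelations and the cross-correlation. Fit a diffusion model to obtain the green amplitude Gg, the red amplitude Gr and the cross amplitude Ggr.
4. Inspect each cross-correlation fit. Retain a small amplitude if the fitted parameters are physically sensible. Enter zero if noise prevents meaningful convergence.
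5. Calculate the relative cross-correlation for each cell as R = max(Ggr/Gg, Ggr/Gr).
6. Process that day's controls identically, then calculate binding efficiency as (R − Runlinked)/(Rtandem − Runlinked). This scaling matters because even permanently joined fluorophores do not give perfect cross-correlation.
7. Compare the values before and after treatment to establish how much binding each drug induced. Average the cells within each day, and compare the systems across independent days.

The two systems need not reach the same efficiency at the same concentration, so a difference is no sign of a faulty measurement. Report it as applying to these constructs at 5 µM, and give the class whichever pair produces the larger reproducible increase.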